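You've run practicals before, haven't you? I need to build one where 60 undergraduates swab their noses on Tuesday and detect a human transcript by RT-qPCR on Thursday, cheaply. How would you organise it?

I haven't run one myself, but I'd use a crude lysate and one-step probe RT-qPCR for an abundant transcript such as B2M, which avoids extraction costs.

1. Beforehand, arrange ethics and biosafety approval, with consent, coded tubes and an opt-out. Choose a validated exon-junction assay, since the CDC RNase P assay also detects DNA. Pilot everything, including storage, on six volunteers.
2. On Tuesday, students swab their own nostrils for 15 seconds each and swirl the swab in 500 µL of nuclease-free, low-EDTA TE. Freeze promptly at -80°C.
3. On Thursday, they add 5 µL of 20 mg/mL proteinase K to 50 µL of sample, heat at 55°C for 10 minutes and 95°C for 5, then chill.
4. Each student adds 2 µL to 8 µL of prealiquoted mix, with and without reverse transcriptase, so buy a kit with separate enzyme.
5. Run 40 cycles on the kit's program. The 120 wells fit on two plates, with room for water blanks and a human RNA dilution series.

Also pilot swabbing straight into 0.4 mg/mL proteinase K in nuclease-free water, which keeps about two weeks at room temperature. Students then skip adding enzyme and heat their tubes unopened. The protease probably destroys nasal RNases too, but human mRNA may keep less well than viral RNA, so compare with frozen samples before skipping the freezer.

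Budget roughly $3 to $5 per student, plus the assay. If the pilot is weak, try diluting lysates fivefold to relieve inhibition, then fall back on spin columns. SYBR is cheaper and lets you teach melt curves, but works best with purified RNA. Keep the pilot data for students whose reactions fail.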